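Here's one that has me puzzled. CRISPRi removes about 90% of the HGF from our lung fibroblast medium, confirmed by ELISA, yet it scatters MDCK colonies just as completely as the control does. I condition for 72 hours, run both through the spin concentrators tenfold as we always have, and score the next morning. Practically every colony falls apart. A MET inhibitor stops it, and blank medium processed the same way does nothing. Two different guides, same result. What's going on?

The assay is almost certainly saturated. Removing 90% of the HGF and then concentrating tenfold puts you back at about the level in unconcentrated control medium, and MDCK cells scatter overnight with just a few ng/mL. Your inhibitor and blank results both fit that.

1. Skip the concentrator and test control and both guides in twofold dilutions from neat to 1:128, keeping serum constant. Existing concentrates will do if you dilute them tenfold first.
2. Run recombinant HGF from about 0.1 to 30 ng/mL alongside, and use your ELISA values to see where each dilution should fall.
3. Score the percentage of scattered colonies blind, at least 50 per well. Photograph at 6 to 8 hours as well as the next morning, since weaker doses can catch up overnight.
4. Choose a dilution where the control gives just under full scattering, and add HGF back to the knockdown medium to show rescue.

The knockdown should need about ten times more medium to give the same scattering, and that shift is your result. If it is much smaller, try an HGF-neutralising antibody on diluted medium. Scattering that survives points to another fibroblast factor contributing, whereas a complete block means HGF is still responsible, and I'd repeat the ELISA on those exact samples at several dilutions.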